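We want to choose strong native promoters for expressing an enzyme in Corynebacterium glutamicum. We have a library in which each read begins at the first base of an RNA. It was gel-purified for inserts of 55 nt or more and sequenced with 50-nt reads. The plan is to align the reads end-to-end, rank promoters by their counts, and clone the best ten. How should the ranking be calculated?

A read of length R from an insert of length L contains R − L bases beyond the insert whenever L < R. A gel does not enforce L ≥ R, and about half the reads can reach the 3′ adapter despite the cut. End-to-end alignment rejects most of these, so raw counts reflect both abundance and insert length.

Their first bases remain valid, which gives the procedure:

1. Locate and trim the adapter, preserving 5′ ends. Record lengths and align all reads.
2. Shorten failures from the 3′ end, one base at a time, until they match exactly. Stop near 14–16 nt, since a k-base prefix has about 2G/4^k chance matches in G bases.
3. Count first bases by strand, weighting each of n equal placements by 1/n.
4. Tabulate full-length reads, adapter-confirmed short inserts and other rescued prefixes separately.

Rank on full-length counts, check against unique matches, and show short counts alongside. Pooling could promote a locus that mostly makes abortive RNAs. That interpretation of short inserts is tentative, so test candidates with a reporter.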